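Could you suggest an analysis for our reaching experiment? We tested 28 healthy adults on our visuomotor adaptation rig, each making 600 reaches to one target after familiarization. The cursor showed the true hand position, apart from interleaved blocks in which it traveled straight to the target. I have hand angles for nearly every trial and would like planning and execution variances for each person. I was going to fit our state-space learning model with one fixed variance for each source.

Your fixed-variance fit is a sensible choice. It becomes misleading when a perturbation drives the fast learning state far from zero, because that state's planning noise appears to grow with its magnitude and is then partly mistaken for execution noise. Your cursor was either truthful or clamped to the target. With no rotation to learn, the fast state stays small, and there is no early learning surge to model.

1. Start with one state, since unperturbed reaches give little leverage for separating two rates. Write hand angle as y = x + v and the update as x_next = Fx + gv + w. Execution variance is Var(v) = σ², and planning variance is Var(w) = s².

2. With retention a and error sensitivity b, use F = a − b and g = (q−1)b for true feedback. In the clamped blocks, use F = a and g = qb. Keep q, the fraction of execution noise a person anticipates, between zero and one.

3. Maximize each person's likelihood from several starting values, using this filter for the predicted mean m and variance P:

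   ```
   S = P + σ²;  y ~ N(m, S)
   K = (FP + gσ²)/S
   m_next = Fm + K(y − m)
   P_next = F²P + s² + g²σ² − SK²
   ```

   When an angle is missing, skip its likelihood term and use K = 0. Fit both block types together, because their contrast helps separate retention from correction.

4. Simulate your schedule from the fitted values, and confirm that it reproduces the variance and lag-one autocovariance in each block type. Refit those simulations to learn how precise the estimates are. Pay particular attention to b and q, which may be loosely constrained by such small errors.

5. Report σ² and s² with their uncertainty, alongside a, b and q, and describe them as estimates for unperturbed reaching.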